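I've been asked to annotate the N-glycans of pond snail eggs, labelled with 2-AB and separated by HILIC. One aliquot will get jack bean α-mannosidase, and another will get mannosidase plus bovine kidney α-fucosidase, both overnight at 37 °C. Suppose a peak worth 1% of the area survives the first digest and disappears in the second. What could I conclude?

I'd be crediting the whole difference between two tubes to the name on one vial. But a product's name doesn't cover everything in it, and the remainder varies with the source. One brand of pentobarbital used to euthanise rats nearly abolishes their arteries' calcium response to flow, while another spares it at the same dose, possibly because of the additives.

What else in my vial could remove this peak? Terminal GlcNAc shields its arm from mannosidase, so anything that clips it off would let digestion proceed. Core fucose gives no such protection. I could end up reporting a hybrid glycan as fucosylated.

Kidney fucosidase can indeed carry up to about 0.2% β-N-acetylglucosaminidase, apparently enough to erase minor fucose-free peaks during a night with mannosidase. For snail glycans and our lot that is only a suspicion, but I couldn't conclude that fucose was present. I'll digest a separate aliquot with glucosaminidase, where a shift would indicate terminal GlcNAc. Since a glycan can carry both sugars, I'll also get its mass, allowing 146.06 Da for fucose and 203.08 Da for GlcNAc. Until then, the peak stays out of my fucosylation total.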